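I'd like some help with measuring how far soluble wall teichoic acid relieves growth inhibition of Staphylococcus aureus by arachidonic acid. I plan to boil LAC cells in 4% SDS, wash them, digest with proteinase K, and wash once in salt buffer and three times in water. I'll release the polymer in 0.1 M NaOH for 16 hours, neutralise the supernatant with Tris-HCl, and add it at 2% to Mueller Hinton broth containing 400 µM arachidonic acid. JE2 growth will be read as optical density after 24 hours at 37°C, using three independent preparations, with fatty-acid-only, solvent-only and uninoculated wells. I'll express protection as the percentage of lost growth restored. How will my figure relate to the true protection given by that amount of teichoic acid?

Let's follow what could reach the wells besides teichoic acid. Boiling SDS removes membranes and most lipoteichoic acid, proteinase K removes proteins that might bind fatty acid, and peptidoglycan stays largely in the pellet. If each of the last four washes leaves roughly 5% behind, even 4% SDS falls to about 0.00003% before our fiftyfold dilution. Neutralisation contributes only a few millimolar salt and Tris. To sequester much of 400 µM arachidonic acid, we would need a substantial amount of binding material, and these leftovers are unlikely to supply it.

We should also ask what the alkali does to the polymer. It strips D-alanine esters, leaving a more negatively charged chain. That limits extrapolation to native, wall-bound teichoic acid, but we are measuring the soluble preparation.

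So we should expect the figure to be a reasonable estimate of protection by that dose of alkali-released teichoic acid, without substantial inflation from carryover. We calculate 100 × (extract plus fatty acid − fatty acid alone)/(solvent control − fatty acid alone), using blank-corrected densities. We should measure phosphate to state the dose, and report the result as growth restored at 24 hours.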